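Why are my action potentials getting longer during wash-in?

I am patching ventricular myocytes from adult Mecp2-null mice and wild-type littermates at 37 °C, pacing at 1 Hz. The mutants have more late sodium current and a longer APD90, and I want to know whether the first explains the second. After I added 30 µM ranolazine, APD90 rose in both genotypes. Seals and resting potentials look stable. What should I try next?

Most people would make fresh stock and repeat, reasoning that blocking an inward current must shorten the action potential when there is almost no IKr for the drug to inhibit. You would probably get the same result. In mouse myocytes, 30 µM ranolazine prolongs APD90 even while inhibiting late current. Other potassium currents may be involved, but the mechanism is unknown, so your hypothesis remains open.

Switch to 10 µM eleclazine, which is more selective, and treat both genotypes. Expect both to shorten, possibly by similar percentages, because basal late current seems to matter in healthy cells too.

Compute 100 × (drug APD90 − baseline APD90)/baseline APD90 per cell, and run vehicle for the same duration to exclude drift. Then verify in voltage clamp that each drug reduces late current at the concentration you used. If both do, yet APD90 moves in opposite directions, suspect additional ranolazine targets.

The evidence behind these expectations is limited, so get your effect sizes from a pilot.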